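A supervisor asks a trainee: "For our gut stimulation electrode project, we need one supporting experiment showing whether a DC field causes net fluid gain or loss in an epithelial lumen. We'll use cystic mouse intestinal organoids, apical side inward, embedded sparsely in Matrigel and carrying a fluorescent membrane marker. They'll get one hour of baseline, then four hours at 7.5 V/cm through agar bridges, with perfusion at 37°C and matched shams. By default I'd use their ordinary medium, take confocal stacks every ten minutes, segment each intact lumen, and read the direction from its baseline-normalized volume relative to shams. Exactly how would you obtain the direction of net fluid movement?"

The membrane marker outlines the apical surface, so segmentation measures the volume enclosed by the epithelium. Luminal fluid is effectively incompressible, and a closed lumen can change volume only when material enters or leaves. The issue is whether anything besides fluid movement could appreciably change the measured volume.

The field could deform or displace an organoid, altering its area in a single plane, but full stacks distinguish that from a volume change. Cell swelling could alter the outer diameter, but the lumen itself is being segmented. Shed cells contribute little against a cystic cavity: a lumen 200 micrometers across holds about four nanoliters, whereas a cell occupies about a picoliter. Rupture could mimic absorption, but the analysis concerns intact lumens, and ten-minute sampling should expose abrupt collapse.

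Heating or electrode products could move fluid for reasons other than the field itself. Perfusion at 37°C and agar bridges address these, and perfusion also limits osmotic drift from evaporation. Ordinary secretion, growth and imaging effects appear in the baseline and matched shams. A flat trace could conceal equal secretion and absorption, but that is correctly read as zero net movement. Likewise, active transport, electro-osmosis and paracellular leakage need not be separated, because each contributes to the net gain or loss being asked about.

None of these poses a serious risk of giving the wrong direction, so the default experiment should go ahead in ordinary medium. Divide each lumen's volume by its own baseline value and compare the four-hour trajectories with those of the shams. A rise relative to shams means that the field drives net fluid gain, and a fall means that it shifts the balance toward loss, with a decline below baseline showing outright emptying.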